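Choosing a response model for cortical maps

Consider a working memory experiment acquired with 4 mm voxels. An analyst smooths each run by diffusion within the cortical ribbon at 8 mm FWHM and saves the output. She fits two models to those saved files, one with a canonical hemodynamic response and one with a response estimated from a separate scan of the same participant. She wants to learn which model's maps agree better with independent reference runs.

First ask whether the alternatives differ in which voxels they average. When a cortical smoother competes with a volumetric Gaussian of equal width, it pools fewer voxels and can score better simply by blurring less. Such a contest requires a noise-matched Gaussian and an unsmoothed baseline.

These two models, however, read the same smoothed files, so their spatial averaging is identical despite the coarse grid. The usual paired analysis is therefore appropriate. Score both models against the same reference, compare them within participants, and attribute a consistent difference to the response model.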